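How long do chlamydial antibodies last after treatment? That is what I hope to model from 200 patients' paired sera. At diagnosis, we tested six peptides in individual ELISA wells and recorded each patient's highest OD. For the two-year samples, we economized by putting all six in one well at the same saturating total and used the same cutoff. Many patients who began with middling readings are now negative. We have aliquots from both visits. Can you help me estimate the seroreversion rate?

First put both visits on one assay, because your format change can imitate waning. A six-peptide well ordinarily reads below the same serum's highest single well, even when antigen is not limiting. Reduced two-armed attachment is the likely explanation. Strong responses generally stay positive, while middling ones can disappear with no fall in antibody.

The size of this effect is not consistent between labs, so check it directly.

1. Retest a range of baseline aliquots in both formats with one conjugate and substrate, subtracting each serum's no-peptide background.
2. Determine a separate cutoff for the six-peptide well from negative sera.
3. Compute retention as pooled OD divided by highest single OD, looking at weak reactors separately. Patients whose best baseline OD is below the pooled cutoff divided by typical retention could have appeared negative from the outset.
4. Rerun the paired visits side by side in individual wells. A single correction factor cannot recover responses lost in background.

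Then divide the number who turned negative by the number positive at baseline, and report that two-year seroreversion proportion with a binomial confidence interval.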